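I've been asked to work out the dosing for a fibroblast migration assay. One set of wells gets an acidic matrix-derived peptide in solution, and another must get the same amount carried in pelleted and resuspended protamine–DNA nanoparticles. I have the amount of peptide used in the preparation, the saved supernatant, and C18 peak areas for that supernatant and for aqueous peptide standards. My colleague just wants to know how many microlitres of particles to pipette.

That volume depends on loading, which these standards may understate, leading me to overdose the particle wells. When protamine is scarce, acidic peptide can be held over into the following HPLC run, and more acetonitrile may not release it. I'll remeasure with 75 µg/mL protamine added to both the standards and the particle-free supernatant, provided nothing clouds or coelutes. The evidence for that amount is slim, so a protamine-only blank after my top spiked standard must show negligible peptide. Then I'll subtract free from applied peptide and set the volume.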